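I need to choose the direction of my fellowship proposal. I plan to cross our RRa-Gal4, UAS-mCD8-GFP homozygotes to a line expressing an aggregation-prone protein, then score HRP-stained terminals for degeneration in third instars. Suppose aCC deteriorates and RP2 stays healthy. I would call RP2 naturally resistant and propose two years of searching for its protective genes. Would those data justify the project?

I could end up calling RP2 resistant when it had hardly received the protein. My cross leaves one driver-GFP chromosome, which labels essentially only aCC in third instars, whereas two also label RP2. Results differ between labs, so I'll compare both dosages side by side in our stock. Missing GFP wouldn't exclude weak or earlier expression, so I also need to stain for the protein itself. If RP2 has little, I'll try two driver copies first and restain. I'll propose the search only if RP2 stays healthy with expression comparable to that which damages aCC.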